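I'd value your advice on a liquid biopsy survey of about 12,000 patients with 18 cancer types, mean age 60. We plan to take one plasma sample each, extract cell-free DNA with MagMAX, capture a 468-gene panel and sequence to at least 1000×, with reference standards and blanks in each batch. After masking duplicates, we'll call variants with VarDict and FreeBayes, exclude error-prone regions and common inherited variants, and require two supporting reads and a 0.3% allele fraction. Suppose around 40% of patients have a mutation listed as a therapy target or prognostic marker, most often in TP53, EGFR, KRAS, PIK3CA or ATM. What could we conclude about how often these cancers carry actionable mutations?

Most cell-free DNA comes from blood cells, and at around age 60, clonal haematopoiesis is common at a 0.3% threshold. These clones often carry TP53 or ATM mutations, and occasionally KRAS. They are real somatic variants, so your blanks, second caller and inherited-variant filter won't remove them. EGFR and PIK3CA hotspots are more credibly tumour-derived. Meanwhile, tumours that shed little DNA will be missed, so 40% isn't even an upper bound.

You could conclude that about 40% of patients have a listed variant detectable in plasma. To attribute these to cancers, sequence matched white cells at comparable depth, check a subset against tissue, and count therapy targets separately from prognostic markers.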